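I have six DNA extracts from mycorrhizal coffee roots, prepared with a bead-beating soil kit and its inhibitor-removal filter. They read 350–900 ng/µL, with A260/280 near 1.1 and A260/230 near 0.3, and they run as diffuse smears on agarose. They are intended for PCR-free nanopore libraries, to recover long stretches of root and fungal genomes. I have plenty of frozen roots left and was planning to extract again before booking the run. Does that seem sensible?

Yes, extract again. Rejecting coffee-root DNA on its ratios is a mistake when a kit extract will be diluted for endpoint PCR of a short, multicopy target. Dilution weakens the contaminants, and amplification makes up for scarce template. Your libraries are PCR-free, so you have neither advantage. They need a substantial amount of clean, long DNA, and the usual quality criteria apply.

1. Get the input requirements for your library kit or sequencing facility.
2. Extract one sample with a gentle, high-molecular-weight protocol suited to phenolic-rich plants. Avoid vigorous bead beating, which shears DNA. Cleaning your present extracts would not restore their fragment length.
3. Aim for A260/280 near 1.8 and A260/230 near 2.0–2.2, adding a cleanup if necessary.
4. Measure concentration with a double-stranded DNA fluorescence assay, because contaminants probably inflate your current readings.
5. Check fragment size, and process the other five samples once the first meets the requirements.

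A successful short PCR would not show that an extract is fit for these libraries, so there is no reason to wait for one.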